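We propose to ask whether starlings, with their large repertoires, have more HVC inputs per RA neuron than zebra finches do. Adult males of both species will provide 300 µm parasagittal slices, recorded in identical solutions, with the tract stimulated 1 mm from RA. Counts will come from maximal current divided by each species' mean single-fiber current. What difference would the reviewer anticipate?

This design applies one fixed cut to two differently shaped brains. How much of a projection a section captures depends on how closely the two are aligned, so identical handling can discard unequal shares.

In zebra finches, straight parasagittal slices seem to sacrifice HVC inputs that oblique slices keep, probably because the axons leave the plane that the nuclei share. I therefore anticipate a low finch count. I suspect losses in starlings too, but cannot say whether they will be larger or smaller. A better-aligned starling tract could produce your predicted result with no true difference, and a worse-aligned one could conceal it.

Please establish the plane separately for each species. For finches, start with the hemisphere dorsal side down on a ramp of about 26°, an angle with only informal support. For starlings, treat that as a guess and include slopes on either side. Compare each tilted hemisphere with its flat-cut partner, looking for larger maximal evoked currents at similar single-fiber amplitudes. Then fix each species' geometry where its maximal current is greatest, and present both counts as minimum estimates.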